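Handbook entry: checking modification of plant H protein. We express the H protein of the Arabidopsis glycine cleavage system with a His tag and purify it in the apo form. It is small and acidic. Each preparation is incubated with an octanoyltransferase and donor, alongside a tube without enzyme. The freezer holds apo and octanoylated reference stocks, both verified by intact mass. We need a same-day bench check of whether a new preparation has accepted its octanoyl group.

1. Run both reference stocks, separately and mixed, on 12% SDS-PAGE, even though they differ by only 126 Da. Small acidic proteins bind SDS poorly, so mass is a bad guide to their mobility. His-tagged E. coli GcvH runs visibly faster once octanoylated, and separates from its apo form better this way than on a 12% native gel.
2. Run the same standards on a native gel before choosing. The cause of the E. coli shift is unproven, and the plant protein may behave differently.
3. Adjust the load and run length until the mixture gives two clean bands, because a partial reaction must resolve within one lane. If neither gel separates them, use intact mass.
4. If SDS-PAGE works, stop reactions in SDS loading buffer at 1× final and store them at −20 °C, so that conversion cannot continue.
5. Identify the product from the standards and no-enzyme control. It may be the lower band, so the ladder can mislead.
6. Calculate product / (apo + product) from band intensities only after calibration with known mixtures, since the forms may stain unequally.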